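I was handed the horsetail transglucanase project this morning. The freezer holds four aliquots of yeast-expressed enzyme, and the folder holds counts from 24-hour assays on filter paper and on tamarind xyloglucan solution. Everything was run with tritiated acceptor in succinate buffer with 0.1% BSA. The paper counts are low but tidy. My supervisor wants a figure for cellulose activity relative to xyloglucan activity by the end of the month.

I can't just divide these counts. With so little BSA, the enzyme may be stranded on the fibres, and it would be stranded equally in every replicate.

My priority is therefore a BSA series on both donors: 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v), holding the loading at 20 µl per 20 mg of paper. I expect paper to improve strongly by about 3% while xyloglucan hardly moves. If both improve, I'm probably stabilising the enzyme.

Sticking is only the likely explanation, so I'll check it. At each concentration I'll leave enzyme on paper overnight, humid and without acceptor, elute for six hours, and assay on xyloglucan. Dividing by a matched paper-free control gives recovery, which should rise with BSA if I'm right.

I'll quote the ratio at the lowest dose where paper activity levels off, stating that dose and the temperature. Untreated paper and paper treated with 6 M NaOH need separate curves, since they can differ roughly tenfold. I must also say that the figure describes this assay and can't predict activity in horsetail walls.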